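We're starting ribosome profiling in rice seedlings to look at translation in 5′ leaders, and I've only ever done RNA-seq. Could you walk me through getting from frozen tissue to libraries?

You'll digest unprotected RNA, recover the ribosomes and sequence their footprints as small RNAs. Allow about a week, with three replicates per condition.

Grind 0.2 g of tissue in liquid nitrogen and thaw into 1 mL of cold buffer: 100 mM Tris pH 8, 40 mM KCl, 20 mM MgCl2, 2% polyoxyethylene tridecyl ether, 1% deoxycholate, 1 mM DTT, 100 µg/mL cycloheximide and DNase I. Avoid pretreating seedlings with cycloheximide, which inflates leader signal. Clear the lysate and save some for matched RNA-seq.

Digest with RNase I for an hour at room temperature. Units differ between suppliers, so first try a few doses, looking for polysomes collapsing into an intact monosome peak. Add SUPERase-In, recover ribosomes through a 1 M sucrose cushion or S-400 spin column, and extract with a method that retains small RNAs.

Cut about 20 to 38 nt from a 15% urea gel. This keeps the 21 to 25 nt footprints of ribosomes with a vacant A-site, which can be enriched near start codons, so a narrower cut may undercount uORFs. Deplete rRNA with rice-matched probes, since standard kits miss many fragments. Repair the ends with T4 PNK, first without ATP and then with it, or ligation will fail. Use a small RNA kit with UMIs and about 10 to 14 PCR cycles.

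Sequence a shallow pilot, looking for a peak near 28 nt and strong three-nucleotide periodicity, which you'll need to call uORFs. Short footprints are usually a minor class and the bias may not hold in rice, so check that they are periodic and compare their share in leaders and main ORFs. Then aim for at least 20 million mRNA-mapped footprints per sample.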